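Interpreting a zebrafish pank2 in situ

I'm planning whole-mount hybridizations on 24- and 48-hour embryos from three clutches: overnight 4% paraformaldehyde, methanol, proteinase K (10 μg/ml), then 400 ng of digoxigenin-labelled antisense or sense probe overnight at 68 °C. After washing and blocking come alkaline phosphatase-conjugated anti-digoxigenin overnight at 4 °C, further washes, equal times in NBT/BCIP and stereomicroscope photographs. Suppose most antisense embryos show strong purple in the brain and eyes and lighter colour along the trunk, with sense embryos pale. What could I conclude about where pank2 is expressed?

Purple marks alkaline phosphatase activity, so could it come from the embryo's own enzymes, or from stuck probe or antibody? Those sources would also colour the sense embryos, which have the same tissues, probe amount, antibody and development time. They stayed pale, so background is too weak to explain your pattern. Hybridization at 68 °C also favours specific pairing, and agreement across three clutches shows reproducibility.

You can conclude that pank2 mRNA is expressed prominently in the brain and eyes at 24 and 48 hours, with weaker signal along the trunk.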